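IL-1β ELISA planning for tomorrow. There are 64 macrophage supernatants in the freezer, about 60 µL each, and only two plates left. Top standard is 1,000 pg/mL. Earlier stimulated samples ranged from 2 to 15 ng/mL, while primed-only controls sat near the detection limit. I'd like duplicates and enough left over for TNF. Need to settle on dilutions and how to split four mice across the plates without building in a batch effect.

I'd run stimulated samples at 1:20 and controls at 1:5, with two complete mice per plate.

At 1:20, your expected range becomes 100 to 750 pg/mL. For duplicate 100 µL wells, mix 12 µL with 228 µL diluent. For controls, mix 45 µL with 180 µL, leaving about 15 µL. That covers TNF duplicates at 1:20, a reasonable starting point after LPS. If your kit takes 50 µL per well, halve these volumes. Primed-only IL-1β will probably be unquantifiable, so report it as below the dilution-adjusted limit. Use 1:5 for strongly inhibited conditions too.

Assuming 16 samples per mouse, each plate holds 64 sample wells and 16 for a duplicate seven-point curve and blank. Keeping each mouse together puts its treatment comparisons within one plate. If there are two genotypes, put one mouse of each on each plate.

Use some spare wells to run the same three stimulated samples on both plates, each from one double-volume dilution, to reveal any plate offset. Share the standards and reagent mixes, and match development times.

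Thaw on ice, spin briefly and set aside the TNF aliquots first, ideally running them the same day. If your plates have removable strips, save an unused strip or two for off-scale repeats with fresh standards.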